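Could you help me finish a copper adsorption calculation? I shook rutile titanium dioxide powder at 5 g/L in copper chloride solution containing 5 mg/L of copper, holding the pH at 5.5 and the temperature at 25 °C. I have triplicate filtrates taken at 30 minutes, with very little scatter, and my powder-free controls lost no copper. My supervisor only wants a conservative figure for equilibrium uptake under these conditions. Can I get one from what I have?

Your readings come from copper binding to the oxide surface, rapidly at accessible sites and more slowly inside clumps of particles. While the surface and solution conditions stay the same, the amount bound grows towards equilibrium.

An early value can overstate equilibrium when the sorbent itself changes into something else and lets metal go. ZIF-8 can do this in copper solution, although laboratories disagree and you would need to check by following it for a day. Your powder is rutile, which is practically insoluble and keeps its structure at this pH and temperature. The usual reading is therefore sound, and I would proceed as follows.

1. Subtract each filtrate concentration from the starting concentration, in mg/L. Your controls support assigning that loss to the powder.
2. Divide by 5 g/L to obtain uptake in mg/g.
3. Report the mean and standard deviation with the dose, pH, temperature and contact time.

Give your supervisor that 30-minute value as a conservative estimate. You need no further experiment for this purpose.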